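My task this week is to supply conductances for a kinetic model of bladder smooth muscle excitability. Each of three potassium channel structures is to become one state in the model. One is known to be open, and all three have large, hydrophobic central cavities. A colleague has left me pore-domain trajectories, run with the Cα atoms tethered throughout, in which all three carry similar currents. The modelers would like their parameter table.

First I must remove the tethers and rerun all three. Pinned helices cannot make the small inward movement that lets a cavity dry, so a closed state might enter the muscle model carrying a full open current. After filling, each pore gets at least 200 ns free of restraints and voltage, longer if its geometry or water count is still changing. I will then measure currents in five to ten untethered microsecond replicas. Only states far below the open reference in both hydration and current get marked non-conducting, and their physiological assignment stays provisional.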